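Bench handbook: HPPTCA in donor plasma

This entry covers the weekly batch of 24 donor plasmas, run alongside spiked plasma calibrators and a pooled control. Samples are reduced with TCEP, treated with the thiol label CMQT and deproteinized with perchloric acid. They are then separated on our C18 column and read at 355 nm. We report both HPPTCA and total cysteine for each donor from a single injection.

HPPTCA carries its sulfur inside a ring, so it misses the quick labelling that captures cysteine. Acid probably opens the ring, after which spare CMQT reacts slowly. A fresh extract therefore shows little HPPTCA despite a normal cysteine peak.

1. Combine 50 µL plasma or calibrator, 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M TCEP. Allow 15 minutes to reduce disulfides.
2. Add 10 µL of 0.1 M CMQT and allow five minutes to label free thiols.
3. Add 10 µL of 3 M perchloric acid and **leave the tubes at room temperature for five hours**. This step labels HPPTCA, so do not ice, neutralize or clean up the mixture.
4. Spin at 12,000 × g for ten minutes at 4 °C to remove protein.
5. Queue the supernatants at room temperature. Overnight running is safe because the developed peak persists for at least 48 hours.
6. At setup, and whenever temperature, acidity or reagent excess changes, inject one preparation hourly and the following day. The timing rests on one laboratory's experience and needs local confirmation.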